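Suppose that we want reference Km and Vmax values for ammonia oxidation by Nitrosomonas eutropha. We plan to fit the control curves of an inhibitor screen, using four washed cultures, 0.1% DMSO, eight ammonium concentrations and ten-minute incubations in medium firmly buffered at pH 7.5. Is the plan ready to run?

Acidification is the usual worry, but strong buffering and short incubations dispose of it. Less obviously, our only baseline has had something added. A control with its own activity moves the reference point, making treatments that act in the same direction look weaker. In some leukaemia cells, for unknown reasons, a supposedly inactive control compound kills more cells than the drug it accompanies. Here an active solvent would leave us reporting partly inhibited cells as normal.

In Nitrosomonas europaea and Nitrosospira multiformis, 0.1% DMSO can lower both parameters by roughly 10% to a third without affecting growth. The cause is unknown and laboratories disagree, so for N. eutropha this is a suspicion to test first. Split each culture between solvent-free medium and 0.1% DMSO, and run both curves to saturation. Report the solvent-free values, reusing screen controls only if the 95% intervals for both parameters' paired ratios fall within your tolerance.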